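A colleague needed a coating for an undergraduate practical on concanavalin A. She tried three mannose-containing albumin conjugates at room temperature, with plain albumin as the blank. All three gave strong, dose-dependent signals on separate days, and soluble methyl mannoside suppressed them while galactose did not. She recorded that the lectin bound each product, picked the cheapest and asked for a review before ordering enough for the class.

A plate assay measures binding to a sugar as its carrier presents it. For that reason, an absent signal can reflect an unsuitable display even when the well is properly coated. Anyone intending to report non-binding should try both polyacrylamide and albumin conjugates, include 4°C and check naturally presented glycans.

In her experiment every candidate bound, so there is no negative for poor presentation to explain. She also needs just one dependable positive. The albumin blank accounts for sticking to the carrier, selective inhibition shows that the signal depends on sugar recognition, and the repeats show that it is reproducible. Results on another backbone or in the cold would not alter her purchase.

Her choice is sound, and she should place the order. For the class, she should keep the tested coating conditions and buffer, choose lectin dilutions spanning the rising part of her curve, and include the blank and inhibitor wells. The handout can state that concanavalin A binds the named albumin conjugate at room temperature.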